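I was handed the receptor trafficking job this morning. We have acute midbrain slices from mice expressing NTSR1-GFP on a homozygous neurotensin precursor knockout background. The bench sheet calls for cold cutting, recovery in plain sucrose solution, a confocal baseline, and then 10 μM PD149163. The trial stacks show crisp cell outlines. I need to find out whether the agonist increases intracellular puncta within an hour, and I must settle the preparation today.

I will keep the plain recovery on the bench sheet. Normally I would hold slices in 1 μM SR48692 until imaging, since cutting probably releases neurotensin that internalizes NTSR1 early, and antagonist carryover still permits a response to this agonist dose. These mice, however, lack the precursor for both neurotensin and neuromedin N, so there is no such release to block. I will take my baseline, add PD149163, and collect stacks every 15 minutes for an hour, scoring each slice against its initial count alongside untreated controls.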